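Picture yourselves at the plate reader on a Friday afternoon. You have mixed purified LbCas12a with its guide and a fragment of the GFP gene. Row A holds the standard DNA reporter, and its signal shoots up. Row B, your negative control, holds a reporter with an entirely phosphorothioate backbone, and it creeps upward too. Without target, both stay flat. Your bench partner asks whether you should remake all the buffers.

Keep your buffers. A rise that needs target points to Cas12a itself. Despite their reputations, neither phosphorothioate nor 2′-O-methyl stops this enzyme, even when it covers the whole strand. For row B, buy a reporter made entirely of locked nucleic acid, or LNA. And I do mean entirely, because a few LNAs just slow the enzyme or steer where it cuts. Not every lab sees the same thing, so test yours. Adding target should produce no extra fluorescence, and a urea gel should show only the full-length band.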